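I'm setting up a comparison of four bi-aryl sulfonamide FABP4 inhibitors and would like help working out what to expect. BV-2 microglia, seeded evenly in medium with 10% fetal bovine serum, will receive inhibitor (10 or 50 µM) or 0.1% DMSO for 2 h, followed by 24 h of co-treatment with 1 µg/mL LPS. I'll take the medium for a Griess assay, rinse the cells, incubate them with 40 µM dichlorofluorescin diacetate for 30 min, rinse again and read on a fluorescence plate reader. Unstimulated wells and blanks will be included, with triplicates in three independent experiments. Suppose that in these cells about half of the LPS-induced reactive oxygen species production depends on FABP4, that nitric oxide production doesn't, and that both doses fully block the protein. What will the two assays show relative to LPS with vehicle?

The Griess assay measures nitrite accumulated in the medium over the whole LPS treatment, reflecting nitric oxide output. Dichlorofluorescin diacetate enters cells, is de-esterified and fluoresces when oxidised, so it reports oxidant activity at the end of the experiment. Rinsing beforehand removes most of the compound and serum.

Both are totals per well, so I would consider whether the inhibitors could lower them by killing cells, particularly at 50 µM. That would require toxicity separate from FABP4 blockade, and nothing you describe points to it. Albumin in 10% serum should bind much of this type of compound, and 0.1% DMSO is well tolerated and matched. Your design would also expose substantial killing, because it would tend to lower nitrite too and to be worse at 50 than at 10 µM, whereas the on-target effect is confined to fluorescence and is already maximal at 10 µM. I would not build cell loss into the prediction.

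On your assumptions, nitrite will stay at about 100% of LPS with vehicle, while the LPS-induced rise in fluorescence will fall by about half. That is half of the increment above unstimulated cells, so if blank-corrected fluorescence rises from 1 to 3 with LPS, expect roughly 2 with inhibitor, or 67% of the vehicle reading. All four compounds should look alike at both doses, since each fully blocks the protein.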